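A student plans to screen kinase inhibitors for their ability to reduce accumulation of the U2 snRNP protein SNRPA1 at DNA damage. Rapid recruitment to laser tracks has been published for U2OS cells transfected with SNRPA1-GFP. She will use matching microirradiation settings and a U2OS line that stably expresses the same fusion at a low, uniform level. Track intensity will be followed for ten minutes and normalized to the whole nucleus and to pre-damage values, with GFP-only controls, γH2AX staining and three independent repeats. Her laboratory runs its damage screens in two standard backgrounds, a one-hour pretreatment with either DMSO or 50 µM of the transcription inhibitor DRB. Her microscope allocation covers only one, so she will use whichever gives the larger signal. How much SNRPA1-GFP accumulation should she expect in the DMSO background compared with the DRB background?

A protein can brighten a laser track within minutes only if some of it is free to move there. SNRPA1 normally belongs to the U2 snRNP, and in a transcribing nucleus much of that particle is occupied with splicing nascent RNA. The size of the signal therefore depends on the available pool as well as on the damage.

The student has matched the cell type, fusion and laser settings, so there is little reason to expect different lesions, and γH2AX staining will confirm that damage occurred. However, the published cells were transfected, whereas hers express the fusion stably at a low level. Transfection often produces more protein than its partners can accommodate, leaving a mobile surplus that could reach a track quickly. In her line, a larger share should be assembled into U2 particles and engaged in splicing. The published recruitment may therefore be a poor guide to her DMSO condition.

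Could normalization make up for this? Dividing by whole-nucleus and pre-damage intensity corrects for brightness and bleaching, but it cannot make occupied molecules available. If only a small fraction moves, the normalized rise stays small. The GFP-only control does not settle the matter either, since it tests whether the tag accumulates by itself.

Now consider an hour in DRB. Transcription elongation falls, existing splicing reactions finish, and few new introns appear. U2 particles should be released, supplying the mobile pool that overexpression may have provided in the published cells. There is a competing possibility, which is that recruitment needs nascent RNA at the damage site, so that DRB would weaken it. Released factors also gather in enlarged speckles, although they continue to exchange with the nucleoplasm. These considerations make the direction a moderately confident prediction and leave no basis for a precise ratio.

On balance, she should expect weak or even undetectable accumulation in DMSO and clearer accumulation in DRB. Since a screen for reduced recruitment needs a substantial starting signal, she should plan on DRB, with hits understood as affecting recruitment while transcription is inhibited. Her one precaution should be to compare a few cells in each background at the start of the first session, before committing the inhibitors.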